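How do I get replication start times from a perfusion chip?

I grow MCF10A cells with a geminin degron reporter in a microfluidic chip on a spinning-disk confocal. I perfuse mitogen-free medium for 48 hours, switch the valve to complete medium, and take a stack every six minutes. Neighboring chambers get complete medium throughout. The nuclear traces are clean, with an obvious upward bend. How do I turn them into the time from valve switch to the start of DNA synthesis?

Best answer: Find the bend, then add a delay measured for your starved chambers. The bend marks APC/C-Cdh1 inactivation. Replication starts at about that moment in continuously fed MCF10A cells, but in the first cycle after starvation, EdU becomes detectable roughly an hour later. Sharper imaging cannot remove that gap.

Fit F(t) = a + b·t + c·max(0, t − t0) around each bend to get t0. While many cells are entering S phase, perfuse EdU through both kinds of chamber for 10–15 minutes, fix at once, and match nuclei to traces. Group cells by time from t0 to fixation in 20–30 minute bins, aiming for over 50 cells each. For each condition, d is the time when median EdU rises and stays above that of reporter-low G1 cells. Your answer is t0 + d − valve switch time.

Keep the same fitting procedure throughout, and check that d repeats between chips and is near zero in fed chambers. The one-hour value has limited support, so label it an assumption if you use it before calibrating.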